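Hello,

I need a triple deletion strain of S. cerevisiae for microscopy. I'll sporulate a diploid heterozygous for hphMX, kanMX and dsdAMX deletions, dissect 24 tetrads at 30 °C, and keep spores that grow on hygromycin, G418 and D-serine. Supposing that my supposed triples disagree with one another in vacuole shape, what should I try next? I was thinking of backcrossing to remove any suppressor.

Before backcrossing, consider that your only evidence for these strains being identical would be their growth on test media. When an indirect test admits the wrong individuals to a group, their differences look like new biology.

Here the doubtful admission test is D-serine. A double mutant scored as a triple could look just like a suppressed triple, and you might spend weeks chasing a mutation that doesn't exist. Real triples could also be sitting among your rejects.

Calls for dsdAMX can fail far more often than those for antibiotic markers. Nobody knows why or in which direction, and the evidence is slight. Well-behaved parents are no guarantee, since they don't represent every progeny background.

Run colony PCR on every spore resistant to both antibiotics, whatever it does on D-serine. Combine a flanking primer with primers inside the cassette and the native gene, so the alleles give distinct bands. Include both parents and a no-template control. Repeat blanks, and restreak and check ploidy if both bands appear. Save the backcross for confirmed triples that still differ.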